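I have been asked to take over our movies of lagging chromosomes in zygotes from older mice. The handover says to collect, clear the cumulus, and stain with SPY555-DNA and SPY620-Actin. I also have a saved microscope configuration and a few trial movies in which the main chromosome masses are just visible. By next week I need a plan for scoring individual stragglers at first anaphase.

These images come from dye that travels from the medium to its targets, so a lone chromosome shows only if labeling is strong. Our embryos retain their zona pellucida. I would have thought it irrelevant to small dyes, but taking it off reportedly makes zygotes much brighter. Extra laser power could disturb the very division I am scoring.

I will therefore dissolve the zona in acid Tyrode's, watching throughout, and immediately wash gently through several KSOM drops. Staining takes 1.5 hours in 500 µL oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 (37°C, humidified 5% CO₂). I will wash and mount with both dyes at 1:1,500, adding oil last.

The saved configuration could now saturate. I need a new pilot on stripped zygotes, with headroom for metaphase.

Only one lab has described the gain, without numbers, so I will check it against intact siblings at matched, unsaturated settings. Unstained controls, both stripped and intact, will show whether my handling or imaging shifts mitotic timing and cleavage.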